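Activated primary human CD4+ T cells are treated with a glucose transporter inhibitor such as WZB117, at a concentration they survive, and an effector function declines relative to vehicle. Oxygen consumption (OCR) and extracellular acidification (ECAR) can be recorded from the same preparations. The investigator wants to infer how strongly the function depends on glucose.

Approximately, functional loss equals aG + bR, where G and R are fractional losses of glycolysis and respiration. Isolating glucose dependence, a, therefore requires R near zero. Low dosing cannot guarantee this, because WZB117 can impair respiration from 1 µM, while G approaches one only near 100 µM.

Hence, titrate across that range, adding drug before glucose. Calculate G = 1 − ΔECAR(drug)/ΔECAR(vehicle) from the glucose response, and R = 1 − OCR(drug)/OCR(vehicle) from baseline-normalized, pre-glucose readings. Reports conflict, so measure both yourself. If no nonlethal dose gives high G with negligible R, as is likely, use glucose withdrawal and add-back.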